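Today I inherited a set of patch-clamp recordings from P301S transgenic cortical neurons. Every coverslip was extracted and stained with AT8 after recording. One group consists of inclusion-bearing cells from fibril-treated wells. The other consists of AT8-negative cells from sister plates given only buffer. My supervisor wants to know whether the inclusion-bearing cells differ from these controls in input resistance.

I would worry if my controls were seeded neighbours, since extraction can hide their seed-induced AT8 staining. Reports on that are mixed, so I would check unextracted cultures, scoring early pathology if AT8 tracked seeding and otherwise scoring only inclusions with MC1, pFTAA or extraction.

But these controls never met fibrils, so they have no seed-induced staining to hide. They already are the unseeded reference. I will keep the labels and compare input resistance as planned, accounting for culture preparation. That answers the question, although it cannot establish cell autonomy.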